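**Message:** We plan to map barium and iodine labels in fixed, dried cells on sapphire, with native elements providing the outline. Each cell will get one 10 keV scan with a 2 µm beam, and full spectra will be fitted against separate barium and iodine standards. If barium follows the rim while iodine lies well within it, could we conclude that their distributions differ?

**Reply:** Overlap between the barium and iodine L lines is the natural worry, but fitting against your standards addresses it. You are also judging labels against an outline, which can mislead if irradiation reshapes the specimen between recording one and the other. A preliminary 5 keV outline scan can shrink dried cells, probably through dose, so that surface label later looks internal. That isn't seen everywhere, and should be checked locally by anyone using two energies.

It depends, however, on an interval between the outline and label maps. At 10 keV, each pixel gives you both labels and the native elements at the same instant, so none can shift relative to the others between maps. Go ahead with the single scan. That result would support different distributions, with barium peripheral and iodine more central in projection.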